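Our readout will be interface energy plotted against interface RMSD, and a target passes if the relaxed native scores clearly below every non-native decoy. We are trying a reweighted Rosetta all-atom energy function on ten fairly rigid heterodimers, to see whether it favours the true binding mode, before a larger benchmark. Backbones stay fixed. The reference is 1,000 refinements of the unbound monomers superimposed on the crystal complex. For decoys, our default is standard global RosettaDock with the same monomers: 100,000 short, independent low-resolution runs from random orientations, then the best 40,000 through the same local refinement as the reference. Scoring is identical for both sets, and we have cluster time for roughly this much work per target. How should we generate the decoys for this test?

A pass means that no decoy rivals the native, so it is only as convincing as your search for rivals. Using the same unbound monomers in both sets removes any advantage from bound side-chain conformations, and identical scoring keeps the energies comparable. Fixed backbones could penalise the native, but that should be modest for fairly rigid partners and would make the test stricter.

The low-resolution stage does more than supply orientations. Its centroid score decides which poses your new function ever sees, without judging atomic packing. Keeping 40% is a lenient filter, but it cannot recover poses that were never visited. Rigid-body space has six dimensions, and a few hundred surface patches on each partner, times a few dozen twists, gives millions of distinct arrangements. Your 100,000 short runs will probably miss many of the tightly fitting false interfaces that would challenge an all-atom function.

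The reference also does more than locate the native. It gives that basin 1,000 attempts from an excellent start, whereas a typical false basin gets one or a few from a rough start. All-atom wells are narrow, so this imbalance could produce a clear gap even if the function prefers a wrong mode. The plot would look just like a success, and substantially more random runs would exceed your budget.

An FFT docking search addresses the coverage problem by scanning translations systematically over a dense set of rotations, typically within CPU hours. It has its own scoring bias, but favouring shape complementarity tends to supply the difficult competitors you need.

I would therefore generate the decoys with a dense FFT search, such as ZDOCK, on the same unbound monomers. Cluster the poses and put about 2,000 diverse, high-ranking representatives through ten refinements each, using the reference protocol and your reweighted function. Then give the 20 lowest-energy distinct non-native basins 1,000 refinements each, matching the reference and keeping the total at 40,000. Classify poses by their final interface RMSD, so that any converging on the native do not count as decoys.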